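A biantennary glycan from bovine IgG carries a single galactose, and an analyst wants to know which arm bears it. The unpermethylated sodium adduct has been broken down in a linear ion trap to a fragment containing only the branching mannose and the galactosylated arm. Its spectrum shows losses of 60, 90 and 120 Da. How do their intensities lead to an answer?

Cross-ring intensities reflect both the linkage and the cleavage that made the ion. Empirically, 1→6 gives these losses at about 5:3.5:1 when the core leaves last, but 4:6:1 when the 3-arm leaves last.

Dividing the 90 Da loss by the 60 Da loss gives 0.7 or 1.5 for the same pure isomer. A leading 90 Da loss therefore proves neither 1→3 nor a mixture, and 1→3 requires fivefold dominance over both other losses. It also follows that reversing the cleavage order should switch a 6-arm between patterns. Run that check, first verifying these thinly tested ratios with a standard.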